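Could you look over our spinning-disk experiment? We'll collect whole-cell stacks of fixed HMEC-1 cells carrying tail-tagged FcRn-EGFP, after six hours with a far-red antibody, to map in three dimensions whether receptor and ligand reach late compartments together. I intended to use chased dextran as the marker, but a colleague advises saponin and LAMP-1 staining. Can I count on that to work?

Yes, that preparation shows GFP together with antibody ligand for your receptor, cells and time point. With fixation alone, your dextran-marked lysosomes can contain plenty of antibody and no detectable green, even in neutral buffer. Collecting more optical sections won't protect you from that.

What remains unproven is why it succeeds. Saponin may relieve acid quenching, or the new marker may simply include late endosomes where GFP survives. Adopt both changes.

Working at room temperature, give the cells 15 minutes in 3.4% paraformaldehyde and 20 minutes in neutral PBS containing 0.25 mg/mL saponin. Use the LAMP-1 primary at 10 μg/mL, and keep 0.25 mg/mL saponin in the secondary, choosing a dye distinct from your other two. Acquire the stacks in neutral buffer, using matching settings for untransfected cells and cells given no ligand.

Don't classify any dark volume as evidence of recycling or degradation. Build the map from the LAMP-1 channel and describe the shared destination as late endosomes/lysosomes.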